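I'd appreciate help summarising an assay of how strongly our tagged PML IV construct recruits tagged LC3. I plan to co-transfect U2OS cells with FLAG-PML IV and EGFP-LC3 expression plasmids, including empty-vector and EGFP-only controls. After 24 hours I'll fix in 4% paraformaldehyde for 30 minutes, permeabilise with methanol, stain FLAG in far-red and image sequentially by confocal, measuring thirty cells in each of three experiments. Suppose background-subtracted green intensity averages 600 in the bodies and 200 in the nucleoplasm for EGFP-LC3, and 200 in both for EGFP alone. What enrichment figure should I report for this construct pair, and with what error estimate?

Let's follow the green signal from the cell to the number. We begin with overexpressed PML IV, which makes enlarged bodies and might trap LC3 in a way that natural levels would not. That would matter for a claim about endogenous proteins. Our question is how strongly this construct recruits tagged LC3, though, so overexpression is part of the system being measured.

Next we fix and permeabilise. If methanol washed out free nucleoplasmic LC3 while leaving the bound pool, our denominator would shrink and the enrichment would rise. To create a threefold ratio from nothing, we would have to lose two-thirds of the nucleoplasmic protein while sparing the bodies. Thirty minutes in 4% paraformaldehyde beforehand should anchor most of it, and EGFP alone stays even across both compartments. That control also argues against the tag sticking to bodies or methanol dimming it differently in the two places.

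Then we collect the light. Could the PML label add green? A far-red dye imaged sequentially contributes essentially none, and the EGFP-only cells confirm this, since their stained bodies are no greener than their surroundings. With background already subtracted, we can divide directly: 600/200 is 3.0 for EGFP-LC3, and 200/200 is 1.0 for EGFP.

We should report 3.0-fold enrichment in bodies over nucleoplasm for this construct pair in fixed cells, unchanged by normalising to the EGFP control. For the error, we calculate a ratio for each cell, average the thirty cells within each experiment, and give the mean and standard deviation of those three experiment means, with n = 3. If we want a 95% confidence interval, it is the mean ± 4.30 × SD/√3. The averages supplied contain no information about that spread, so the numerical error must come from the three experiments themselves.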